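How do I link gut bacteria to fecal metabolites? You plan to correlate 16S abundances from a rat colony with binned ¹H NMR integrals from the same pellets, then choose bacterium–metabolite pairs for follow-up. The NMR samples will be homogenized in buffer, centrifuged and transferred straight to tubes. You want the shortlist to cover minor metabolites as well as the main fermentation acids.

Going straight from centrifuge to tube leaves a variable broad background in rat fecal spectra, most likely from macromolecules. Bins count it as metabolite, so a bacterium could make your shortlist by tracking background. Wash 3 kDa filters ten times and spin 350 μL of each supernatant through (14,000 × g, 30 minutes, 4 °C). Failing that, subtract baselines and confirm leading pairs at nearby window widths and in filtered aliquots. Absolute levels remain less certain, since filters may withhold metabolites and flatness cannot certify accuracy. Build the correlations from filtrate spectra.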